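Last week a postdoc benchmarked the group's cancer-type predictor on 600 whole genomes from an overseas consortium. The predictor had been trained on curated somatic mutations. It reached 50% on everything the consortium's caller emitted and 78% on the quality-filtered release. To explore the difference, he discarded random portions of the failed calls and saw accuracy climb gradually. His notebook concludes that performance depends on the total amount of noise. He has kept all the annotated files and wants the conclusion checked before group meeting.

The conclusion does not follow yet. Random deletion thins every kind of failed call at the same rate, so accuracy would climb even if a single kind were doing nearly all the harm. He needs to delete by kind.

One false substitution in a particular context can account for roughly four-fifths of a gap like this. The likely explanation is that it biases every genome in the same way and crowds out real mutations once inputs are normalised or sampled. Because each call has a position, it can distort regional mutation density as well as the spectrum. These mechanisms have not been tested directly, and support for the size is limited, so his own rescoring must decide.

He should first split the tumours into a search set and a confirmation set, and obtain unfiltered and filtered accuracies for each. The predictor must stay fixed, with repeated runs averaged if it subsamples.

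In the search set, he should compare failed, passing and training spectra across all 96 trinucleotide classes, one tumour type at a time. Classes with a large excess in unrelated cancers are the suspects. He should inspect their wider surroundings, particularly single-base repeats.

The decisive step is to remove each suspect by itself while leaving all other failed calls in place. Filter annotations or repeat context will let him spare true mutations of that class. He then calculates (accuracy after removal − unfiltered accuracy) / (filtered accuracy − unfiltered accuracy).

In the confirmation set, the strongest suspect should clearly outperform removal of the same number of failed calls from other classes. If nothing stands out, he should try cumulative removal, and a diffuse explanation becomes more credible.

Real predictions should use the filtered release either way. Any deficit remaining at 78% is a separate question about callers or cohort biology.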